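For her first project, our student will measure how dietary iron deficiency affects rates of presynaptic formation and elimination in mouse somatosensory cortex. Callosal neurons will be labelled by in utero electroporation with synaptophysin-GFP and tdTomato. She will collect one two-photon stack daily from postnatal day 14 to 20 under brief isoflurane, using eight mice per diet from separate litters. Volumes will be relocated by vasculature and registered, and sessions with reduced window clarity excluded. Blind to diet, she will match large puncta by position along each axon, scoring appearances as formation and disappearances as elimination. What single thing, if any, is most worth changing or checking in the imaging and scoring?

We want each appearance or disappearance to mean that a presynaptic site was built or lost, so let's see what else could produce one. Vascular relocation and registration should handle repositioning and modest growth, particularly with tdTomato tracing each axon. Cloudy sessions are excluded, scoring is blind, and separate litters give us independent animals. Isoflurane may affect turnover, but exposure is brief and shared. Daily sampling will miss short-lived boutons, which simply means we report day-to-day turnover.

The harder problem is that synaptophysin-GFP labels vesicles wherever they are. In young axons, vesicle clusters travel, pause, split and merge over minutes to hours. In a single stack, a paused cluster looks like a bouton. If it has moved by tomorrow, we score an elimination and perhaps a formation, although no synapse changed. Choosing large puncta removes much of this traffic, but size does not guarantee stability, and a stable bouton exchanging vesicles can cross our size cutoff in either direction.

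Would that error cancel between diets? We can't assume so. Iron deficiency impairs energy metabolism and can delay maturation, so it could plausibly change both the mobile fraction and punctum size. We could then get a reproducible diet effect that reflects vesicle handling. We don't know how many large puncta behave this way, and daily stacks cannot tell us. However, true turnover should be slight over half an hour, so changes on that timescale would mostly expose movement and scoring noise.

The main risk is therefore mistaking vesicle redistribution for synaptic turnover, and it is plausible enough to check before the full series. We should have her image a few pilot pups from each diet every five to ten minutes for about half an hour near day 14, scoring by the same rules. If large puncta stay put, she proceeds as planned. If apparent turnover is an appreciable share of the daily figure, each session needs a short series, with only stationary, persistent puncta counted.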